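Watch a cell gain weight faster as it enters mitosis, and you might announce a burst of biosynthesis. Protein synthesis even rises obligingly at the same time. Yet the extra gain can come from swelling, probably through ions taken up with water. To tell, you must block the swelling and weigh again.

Now put calipers around a small tumor in a mouse's cheek. You may get a respectable volume from what is nearly all normal muscle. A blinded colleague can confirm your reading, because the muscle is between the jaws for both of you. It takes imaging to do better.

Both readings include something besides their target, and both come with a reassurance that cannot tell the two apart.

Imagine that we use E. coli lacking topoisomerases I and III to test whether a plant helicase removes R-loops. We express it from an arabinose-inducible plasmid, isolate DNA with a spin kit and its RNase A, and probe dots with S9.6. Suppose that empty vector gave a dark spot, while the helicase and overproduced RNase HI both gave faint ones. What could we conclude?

Spot intensity corresponds to the cell's weight or the caliper reading. The swelling, or the muscle, is double-stranded RNA, which can get past RNase A and binds S9.6 only five or six times more weakly than hybrids do. Calling the whole spot hybrid overstates it, and we might credit the helicase with removing R-loops when it had only lowered RNA.

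Our false reassurance is the RNase HI strain. The RNA signal can also be high in the mutant and low after rescue, possibly because R-loops lead to truncated, structured transcripts. So far, we could claim only less S9.6-reactive material.

To go further, treat two 300 ng aliquots from every strain with 2 units of RNase III, adding RNase H to one. Allow three hours at 37°C, repurify, and spot side by side. If the double digest isn't nearly blank, digest longer. Then ask whether the helicase lowers the portion that RNase H removes.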